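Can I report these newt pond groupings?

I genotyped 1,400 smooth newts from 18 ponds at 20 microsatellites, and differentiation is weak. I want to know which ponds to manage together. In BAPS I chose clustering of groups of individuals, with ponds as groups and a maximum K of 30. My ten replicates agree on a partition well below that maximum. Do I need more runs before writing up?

Best answer: Go ahead and report it. Agreement between BAPS runs can mislead when you cluster a thousand or more individuals separately, because a modest maximum forces a coarse start that can hide small populations. That situation can require maxima in the hundreds. You, however, are clustering 18 ponds, and 30 already allows every pond its own starting cluster. Raising it cannot make the start any finer. Pond groupings also answer your management question, so present the highest-scoring partition with its log marginal likelihood, your maximum and the number of replicates.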